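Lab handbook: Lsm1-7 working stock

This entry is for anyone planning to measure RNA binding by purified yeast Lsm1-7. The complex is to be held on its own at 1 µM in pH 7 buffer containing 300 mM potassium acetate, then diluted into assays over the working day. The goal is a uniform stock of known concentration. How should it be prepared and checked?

Use the standard buffer without further additives. Extra measures are needed for yeast Edc3 and Pat1, which condense in this buffer even below one micromolar. Their condensates resist NaCl and glycerol, to the extent that doses have been screened, and call for an arginine titration, preferably while they are fresh. This stock contains Lsm1-7 alone, and at pH 7, 300 mM potassium acetate prevents it from condensing. There is nothing to redissolve.

1. Make the buffer with 300 mM potassium acetate and confirm pH 7 at the temperature of use. Acidic conditions promote condensation of P-body proteins, so the pH matters along with the salt.

2. Thaw an aliquot of the complex and keep it on ice. Using single aliquots avoids damage from repeated freezing and thawing.

3. Spin it briefly in a chilled microcentrifuge and transfer the supernatant to a low-binding tube. This routine step removes any debris from storage, and the tube limits losses to the plastic.

4. Measure the concentration against a buffer blank. Binding calculations depend on the amount actually present, which may differ from the figure on the label.

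5. Dilute to 1 µM with the same buffer and mix by gentle pipetting. Diluting with water would lower the salt that keeps the complex dispersed, and vigorous mixing can denature protein.

6. For a new batch, run a sample on a gel and test binding to a familiar RNA. These ordinary quality checks confirm that the subunits are intact and the complex is functional.

7. Label the tube with the date, concentration, salt and pH, and keep it cold between assays. The record lets the next user reproduce the conditions.

No arginine series or timed rescue is needed for this stock. Keep it in the potassium acetate buffer at pH 7 and proceed with the binding measurements.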